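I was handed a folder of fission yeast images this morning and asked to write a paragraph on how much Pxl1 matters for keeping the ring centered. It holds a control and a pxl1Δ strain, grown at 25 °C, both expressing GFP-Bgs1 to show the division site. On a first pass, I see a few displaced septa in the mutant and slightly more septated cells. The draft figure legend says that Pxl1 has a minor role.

I cannot keep "minor." GFP-Bgs1 partially rescues sliding and septation in pxl1Δ, while the control has no defect to rescue, so matching tags still shrinks the difference.

I need Calcofluor White images of both genotypes with and without the fusion. I will score septa lying over 10% of cell length from the middle and take my effect size from the untagged pair. Subtracting that gap from the tagged gap gives the bias.

For now, I will write, "Pxl1 contributes to ring positioning, and its effect in this GFP-Bgs1 background is probably an underestimate."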